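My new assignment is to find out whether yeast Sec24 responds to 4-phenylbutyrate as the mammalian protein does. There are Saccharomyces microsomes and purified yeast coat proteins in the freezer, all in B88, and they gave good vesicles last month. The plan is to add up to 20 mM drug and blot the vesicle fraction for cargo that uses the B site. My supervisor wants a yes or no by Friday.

I couldn't trust a "no" obtained in B88. Its abundant acetate can bind the B-site arginines that recognize carboxylates on cargo and drug, hiding weak inhibition. I'll use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, give the microsomes their final wash in chloride, exchange the coat stocks into chloride, and match the drug's sodium with NaCl. That recipe is for mammalian cells, so I'll confirm that yeast membranes bud in it. Acetate's effect size is unknown, so I'll compare both anions at equal ionic strength, with and without drug.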